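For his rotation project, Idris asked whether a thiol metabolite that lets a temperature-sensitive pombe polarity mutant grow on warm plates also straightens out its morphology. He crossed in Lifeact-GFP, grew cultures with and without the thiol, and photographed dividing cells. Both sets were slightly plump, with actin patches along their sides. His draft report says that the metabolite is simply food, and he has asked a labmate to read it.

The draft needs the strain Idris had before the cross. Slight plumpness could be a severe defect that Lifeact has partly corrected, leaving little room for improvement. Misplaced patches do not show that the tag is harmless. Such suppression is known only from thin evidence, which makes a direct comparison essential.

He should grow tagged and untagged mutant and wild type, with and without thiol, verifying growth rescue under the imaging conditions. Calcofluor will let him score width at the septum separately from septum curvature, number and brightness. Within each replicate, he should subtract the narrowing in tagged cells from that in untagged cells, then put a confidence interval on the average. Any reporter effect means relying on untagged cells and phalloidin.

The claim about food needs its own test. After deleting a degrading enzyme, he should titrate growth in twofold steps. Nutrition predicts a higher required dose, stronger rescue favors intact thiol, and an unchanged curve is inconclusive. Imaging this strain, treated and untreated, may reveal hidden correction. Feeding breakdown products and separately deleting the importer would check the interpretation.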